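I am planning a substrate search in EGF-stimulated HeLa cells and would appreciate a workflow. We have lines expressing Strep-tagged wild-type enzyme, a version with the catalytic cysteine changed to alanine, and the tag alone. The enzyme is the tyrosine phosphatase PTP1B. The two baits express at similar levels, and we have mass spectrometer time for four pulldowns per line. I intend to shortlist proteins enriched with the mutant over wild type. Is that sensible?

Yes, it is. That filter causes trouble with deubiquitylases, whose Cys-to-Ala mutants can hold free ubiquitin and lose substrates, probably because the site is occupied. Your enzyme is a tyrosine phosphatase. Its active site recognises phosphotyrosine and has no pocket for free ubiquitin, and its catalytic cysteine mutants are established traps. Go ahead with the usual comparison.

1. Stimulate all three lines identically, using independent cultures for the four replicates. Confirm on an input blot that tyrosine phosphorylation has risen.

2. Lyse cold in mild detergent with protease inhibitors. Include iodoacetamide to inactivate endogenous tyrosine phosphatases, which would otherwise remove the phosphate that the trap recognises.

3. Capture the baits from equal amounts of protein, wash all samples alike and randomise their order on the instrument.

4. Blot a little of each eluate for phosphotyrosine. A working trap should recover more phosphorylated protein than wild type does.

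5. Remove background by requiring enrichment in mutant over tag alone. Twofold at a 5% false discovery rate is a reasonable starting threshold.

6. For the remaining proteins, calculate log2(mutant/wild type) and subtract the same log ratio for PTP1B itself to correct for bait recovery. Shortlist those with significantly positive values. Include proteins consistently detected with the mutant alone, since active enzyme may release a substrate too quickly for you to see it.

7. Confirm the strongest candidates by reciprocal immunoprecipitation, and check that they carry phosphotyrosine after EGF treatment.

8. Test catalysis directly. Purify each phosphorylated candidate, incubate it with recombinant wild-type PTP1B, inactive enzyme or buffer, and blot for phosphotyrosine and total candidate. Loss of phosphate with active enzyme alone supports calling it a substrate.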